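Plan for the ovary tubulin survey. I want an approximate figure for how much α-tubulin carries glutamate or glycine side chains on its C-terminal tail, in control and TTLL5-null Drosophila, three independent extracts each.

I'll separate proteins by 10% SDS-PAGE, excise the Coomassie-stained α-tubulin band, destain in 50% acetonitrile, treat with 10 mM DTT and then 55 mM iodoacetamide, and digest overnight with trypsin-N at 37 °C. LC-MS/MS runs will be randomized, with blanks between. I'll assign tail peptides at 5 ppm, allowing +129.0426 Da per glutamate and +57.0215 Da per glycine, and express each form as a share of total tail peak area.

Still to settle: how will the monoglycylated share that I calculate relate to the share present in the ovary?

The glycine increment, +57.0215 Da, is also the mass that iodoacetamide adds. A carbamidomethyl group and a glycine residue both contribute C2H3NO, so no mass accuracy can separate them.

The tail has no cysteine, so this matters only if off-target alkylation is comparable to real monoglycylation. It easily could be. At 55 mM, iodoacetamide also reacts to some extent with methionine, lysine and carboxyl groups, and with new peptide N-termini if any carries into the digest. The major α-tubulin's trypsin-N tail peptide starts with lysine and contains a methionine and many acidic residues. As a rough estimate, anything from a fraction of a percent to several percent could pick up an adduct. I have no reason to expect abundant glycylation in ovaries, so that could account for the whole signal.

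The calculated monoglycylated share will therefore tend to overstate the true share, and could be clearly above zero even if the ovary has none. Glutamylated tails with one adduct would likewise be scored as carrying both modifications. Replicates, randomization and blanks will not expose this, because every extract gets the same chemistry. Nor is the TTLL5 null a negative control, since TTLL5 is a glutamylase. Fragment spectra could identify adducts on lysine or methionine, but one on glutamate would remain ambiguous.

The +129.0426 Da assignments are not mimicked in this way, so the glutamylation comparison remains useful as an approximate survey.

I'll change the plan by omitting iodoacetamide, since the tail peptide needs no alkylation. If I want cysteine peptides as well, I'll use a reagent with a different added mass, such as N-ethylmaleimide. Splitting one extract with and without iodoacetamide will show the size of the artefact. I'll count as monoglycylated only those +57 Da forms that appear without iodoacetamide and localize to a tail glutamate.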